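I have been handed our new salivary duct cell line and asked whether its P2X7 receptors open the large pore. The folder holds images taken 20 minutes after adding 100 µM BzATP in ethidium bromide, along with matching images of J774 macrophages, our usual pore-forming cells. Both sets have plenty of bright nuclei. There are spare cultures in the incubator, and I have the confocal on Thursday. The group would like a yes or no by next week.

My first thought is to count nuclei, but what would matching counts prove? Ethidium is small enough to enter cells with more restricted permeability, and a final image hides a late start. I need a larger dye and a clock.

I'll run ethidium and TO-PRO-3 in parallel wells of both lines, with vehicle, BzATP, and BzATP plus a selective antagonist. To confirm activation, I want a calcium response that needs extracellular calcium and drops with the antagonist. Then I'll image every few seconds for at least 20 minutes at 37°C with controlled pH. Each dye's threshold will be its vehicle mean plus three standard deviations. I'll record percent positive and time to first uptake, skipping shedding cells, which can stain anyway. I'll also watch for blebbing, and check caspase-3 and viability at about 20 hours.

If both dyes enter and the antagonist blocks them, that supports a yes. If the duct cells admit only ethidium while the macrophages admit both, I'll report ethidium permeability without detectable large-pore formation under these conditions, then stimulate longer in case entry is just slow. If even the macrophages exclude TO-PRO-3, my assay needs fixing.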